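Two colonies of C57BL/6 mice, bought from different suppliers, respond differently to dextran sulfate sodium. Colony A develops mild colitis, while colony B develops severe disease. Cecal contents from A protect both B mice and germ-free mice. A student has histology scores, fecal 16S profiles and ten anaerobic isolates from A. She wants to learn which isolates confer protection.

**1. Why should she begin by choosing antibiotic-treated A mice as her recipients?**

An isolate may protect only alongside certain partners. A mice that have lost protection after an antibiotic may retain or regrow those partners, while B and germ-free mice may both lack them. The successful transfers cannot settle this, because whole contents supply the partners too.

**2. How should she run the screen?**

She first pilots antibiotics in A mice, starting with vancomycin at 0.25 g/L in drinking water for two weeks. Protection should disappear, and sequencing should show depleted candidates with part of the community spared. A drug that removes partners could hide a driver. She also confirms that protection stays absent after withdrawal for the entire assay. If no drug achieves this, she tests pools and leave-one-out mixtures in B mice, treating single-isolate negatives as inconclusive.

Otherwise, she stops the drug and gavages one isolate per group daily for eight days. Each day, she pellets 10 mL of a 48-hour anaerobic culture, resuspends it in 1 mL of saline and gives 200 µL per mouse. She then induces colitis.

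All controls come from A. Untreated mice given saline show full protection, and treated mice given saline set the baseline. Further treated groups receive an unrelated commensal to check specificity, or all ten isolates to check that the collection can restore protection.

**3. How should she interpret the scores?**

She compares each isolate with the baseline and calculates the fraction restored as (isolate − baseline) / (untreated − baseline). Fecal sequencing shows whether the community also moved toward its untreated state. She then tries hits in B and germ-free mice, where failure suggests dependence on context without overturning the hit. Related species may differ, so each needs testing. Evidence for the design is limited to one trait and does not separate missing partners from poor engraftment, so she should repeat hits and verify colonization.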